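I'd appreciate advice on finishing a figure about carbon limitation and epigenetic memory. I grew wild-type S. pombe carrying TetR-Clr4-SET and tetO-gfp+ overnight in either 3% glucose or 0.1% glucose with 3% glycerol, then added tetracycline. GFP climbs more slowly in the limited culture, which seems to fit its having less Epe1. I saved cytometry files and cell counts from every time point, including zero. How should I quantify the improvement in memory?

Open the time-zero files before calculating an improvement. Low glucose tends to weaken silencing of this reporter before tetracycline, so it does not simply reproduce epe1Δ. The evidence is limited, and your own histograms will show the size of the effect.

1. Fix an off gate at the 99th percentile of GFP-negative cells. Compare the full starting distributions in both media with an unsilenced control.

2. If they match, divide each final off fraction by its initial value. Plot against hours and doublings, calculated as log2 of the fold increase in cell number. Slow division alone can prolong darkness.

3. If the limited culture starts brighter, report reduced initial silencing and unresolved inheritance. Neither that ratio nor a growth correction makes the starting chromatin equivalent.

4. If it contains a distinct off population, consider sorting before release, checking H3K9 methylation by ChIP, and following those cells with and without tetracycline. Conclude only about that subset.

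To test the Epe1 idea, measure Epe1 protein and silencing of ade6+ just outside the mating-type boundary. More spreading there would support reduced Epe1 function, but would not demonstrate memory.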